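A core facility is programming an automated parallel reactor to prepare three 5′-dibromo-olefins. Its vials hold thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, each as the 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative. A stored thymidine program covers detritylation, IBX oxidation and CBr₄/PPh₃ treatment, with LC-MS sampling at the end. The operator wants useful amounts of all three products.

Most operators would run the stored program on every vial.

1. Where would that fall short? Both uridines would probably give largely polar material, possibly because uracil reacts with the newly formed aldehyde.

2. Would programming hotter or longer runs help? No, that material does not convert to olefin.

3. What should change? Before detritylation, benzoylate both uridines at N3 (1.5 equivalents of benzoyl chloride, 1.8 of diisopropylethylamine, pyridine, room temperature, 3–4 hours). Oxidation plus olefination should then deliver about half the theoretical amount, which one pilot vial of each can verify.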